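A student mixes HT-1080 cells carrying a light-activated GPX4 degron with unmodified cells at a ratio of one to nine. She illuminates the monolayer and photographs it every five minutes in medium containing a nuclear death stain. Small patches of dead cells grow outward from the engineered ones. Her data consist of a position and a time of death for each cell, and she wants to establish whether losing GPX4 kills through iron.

Start with how each death arises. An engineered cell dies because it abruptly loses its defense against lipid peroxides. An unmodified cell dies because damage reaches it from next door. If f is the engineered fraction, the dead fraction of the whole field is

D(t) = f × T(t) + (1 − f) × N(t),

where T and N are the dead fractions of triggered cells and neighbors. Her question concerns T, but with f = 0.1, N carries most of the weight. A drug could lower D greatly without saving one triggered cell. She must therefore measure T and N separately, assigning identities before light destroys the construct's fluorescent tag.

Next, consider where the iron is. Triggered cells probably use intracellular iron, while spread also needs iron at the surface. Deferoxamine stays mostly outside and reaches lysosomes only slowly, by endocytosis. It can thus lower N and leave T unchanged, even with hours of preincubation. Testing T requires a chelator that passes through membranes.

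This leads to 2,2′-bipyridyl. She dissolves it at 15.6 mg/mL in DMSO and dilutes it 1:1000 to 100 µM, keeping it present from before illumination to the last frame. A lead of 30–60 minutes is a sensible guess. Parallel wells receive 0.1% DMSO or 100 µM deferoxamine. A smaller area under T(t) with bipyridyl than with vehicle supports iron dependence, while a smaller area under N(t) alone with deferoxamine points to extracellular iron in spread.

Finally, she must exclude other causes of a change in T. Unlit bipyridyl wells reveal toxicity, which would call for a lower dose or shorter movie. A construct without the degron reveals light damage. Measuring GPX4 under chelation confirms that the trigger still works. Adding 3–5 µM ferrostatin-1 before light corroborates ferroptosis, since bipyridyl also binds other metals.

The iron's location is inferred from permeability, and laboratories disagree about the pattern, so her parallel wells must show whether it holds in HT-1080 cells.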